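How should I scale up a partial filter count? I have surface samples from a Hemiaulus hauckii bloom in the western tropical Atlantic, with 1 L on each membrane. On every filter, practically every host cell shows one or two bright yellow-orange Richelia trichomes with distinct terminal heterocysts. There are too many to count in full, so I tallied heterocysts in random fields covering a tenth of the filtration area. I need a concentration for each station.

The standard approach is to count orange trichomes on the membrane, and its weakness is that it misses symbionts that fluoresce only red. This can happen in H. hauckii blooms near 30°N in the North Pacific, where plentiful hosts look vacant on filters until live cells are gently crushed on glass. Your H. hauckii cells, however, already display orange trichomes almost without exception. The signal is in the very host you are measuring, and there is no mass of empty cells to explain, so go ahead with your tallies.

Use heterocysts per litre = heterocysts counted ÷ (fraction of area examined × litres filtered). With a tenth of the area and 1 L, that means multiplying each tally by ten.

Make sure the fraction refers to the area that water actually passed through, which excludes the rim clamped under the funnel. Apply a consistent edge rule, such as including heterocysts on the top and left boundaries only. Chains make the distribution patchy, so calculate counting error from the spread among fields.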